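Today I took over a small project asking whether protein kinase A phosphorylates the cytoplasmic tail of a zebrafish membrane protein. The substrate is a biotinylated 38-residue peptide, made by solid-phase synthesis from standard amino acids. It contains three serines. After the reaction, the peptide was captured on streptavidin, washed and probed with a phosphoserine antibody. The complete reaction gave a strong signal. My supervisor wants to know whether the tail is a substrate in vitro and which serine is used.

I should run the ordinary controlled kinase assay and map the product directly. Starting phosphate would concern me if the substrate had been expressed in E. coli, where even proteins without kinase domains can acquire it on serine, threonine and tyrosine, sometimes in a form that phosphatases fail to clear. This peptide was assembled chemically from unmodified amino acids and has never been inside a cell. It needs neither phosphatase pretreatment nor a separate survey of existing sites.

My steps are these:

1. I will repeat the complete reaction in buffer containing magnesium and ATP, with the routine controls that omit kinase, ATP or peptide. I will also include inactive kinase if we have some. These catch antibody background, contaminating activity and any phosphorylated enzyme carried through the washes.

2. I will capture equal amounts of peptide and check with a dilution series that detection is not saturated.

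3. I will subtract the no-kinase reading as normal assay background and collect a short time course in independent reactions. A signal that grows with time and depends on peptide, ATP and active kinase means that the tail is a substrate.

4. I will send the reacted peptide for mass spectrometry, looking for a gain of about 80 Da per phosphate over its calculated mass. Fragment ions should show which serine carries it. If they cannot distinguish neighbouring serines, I will report the position as ambiguous.

5. I will order a version with alanine at the assigned position and assay it beside the original. Losing the mass shift would confirm a single site, while a remaining shift would send me to the other candidates.

Provided the controls behave, I can attribute the phosphate to protein kinase A. I will describe this as an in vitro result, since whether the fish uses that site is a separate experiment.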